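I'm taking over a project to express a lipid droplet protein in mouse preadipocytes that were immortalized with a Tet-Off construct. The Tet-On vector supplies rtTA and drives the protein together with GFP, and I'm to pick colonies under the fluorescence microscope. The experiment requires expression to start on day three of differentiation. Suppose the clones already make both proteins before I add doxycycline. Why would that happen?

Tet-On clones can do this in a human granulosa line with the same history. My leading suspect would be leftover tTA, which binds rtTA's operators without doxycycline, but I might also have picked leaky integrants.

I'd give parental cells an rtTA-free Tet reporter and a constitutive marker, then culture for 48 hours in tetracycline-free serum, with and without 1 μg/mL doxycycline. Strong, suppressible signal indicates tTA, while unsuppressed signal suggests leak. If I find tTA, I'll try a cumate switch first. If well-transfected cells show none, I'll screen for tight clones.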